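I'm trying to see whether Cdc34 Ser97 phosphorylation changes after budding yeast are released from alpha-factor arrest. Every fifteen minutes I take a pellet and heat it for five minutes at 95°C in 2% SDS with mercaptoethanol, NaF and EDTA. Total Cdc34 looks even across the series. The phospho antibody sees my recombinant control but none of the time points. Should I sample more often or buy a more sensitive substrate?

Change the lysis before trying either. At this site, hot SDS extraction can leave no phospho signal despite NaF and EDTA, with Cdc34 itself still easy to see. Extra time points would all share that weakness.

Spin down two equal portions of one culture at 4°C and drop the tubes into liquid nitrogen. Put one through your current protocol. To the other, add 300 µl of cold buffer (50 mM Tris pH 7.5, 150 mM NaCl, 5 mM EDTA, 1% Triton X-100, 50 mM NaF, protease inhibitors). Vortex with 0.5 mm glass beads three times for a minute, resting on ice between bursts. After adding sample buffer, set aside an unheated aliquot and heat another as usual. Blot 50 µg per lane with each antibody.

Repeat the release using whichever preparation gives the best phospho-to-total ratio, after checking that the band shifts with tagged Cdc34 and that excess unphosphorylated protein does not react. Support for this effect is only qualitative, and heat itself may not be responsible. Your heated aliquot will help test that.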